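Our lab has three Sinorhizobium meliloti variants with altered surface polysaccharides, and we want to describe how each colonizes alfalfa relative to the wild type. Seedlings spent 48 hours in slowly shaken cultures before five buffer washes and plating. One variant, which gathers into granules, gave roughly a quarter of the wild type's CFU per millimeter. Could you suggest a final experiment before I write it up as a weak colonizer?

Calling it weak now could mistake easy detachment for poor colonization. A granular variant may pile up on the root and then lose most of that growth over five washes. Extra washes would widen the error, and better homogenization cannot restore discarded cells. Support for this comes from derivatives of a single Bacillus strain, so you need to look at your own roots.

Colonize two groups of at least six seedlings per strain, with extras to photograph in the well and after rinsing. Limit every rinse to two unhurried dips. Plate the first group's roots. Use each intact seedling in the second group as a donor, placing it in fresh medium with an identifiable sterile seedling and no added culture. After 48 hours at around 90 rpm, dip and harvest the recipient. For all counts, vortex roots for five minutes with glass sand in 1 mL of saline, and verify under the microscope that the granules have dispersed.

Compare mean log CFU/mm within each assay. If the variant sheds heavily yet populates recipients well, report its direct count as a lower bound and emphasize the transfer result. If it sheds little and trails in both, your description is justified for these liquid cultures.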